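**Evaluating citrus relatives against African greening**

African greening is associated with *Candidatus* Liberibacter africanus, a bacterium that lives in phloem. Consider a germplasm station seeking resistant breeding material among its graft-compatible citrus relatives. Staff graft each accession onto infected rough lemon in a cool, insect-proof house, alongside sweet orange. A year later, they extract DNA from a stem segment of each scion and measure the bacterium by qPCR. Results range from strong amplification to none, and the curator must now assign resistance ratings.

Ratings should rest on leaves, regrowth, and transmission. With the related Asian bacterium, a scion on infected roots can have positive stems, even at the apex and occasionally at susceptible levels, yet bear negative leaves and noninfectious budwood. The probable causes are continual import from below and detection of dead cells. Neither higher sampling nor a stricter threshold separates this from susceptibility.

That evidence comes from few genotypes on one rootstock, so its extension to African greening needs checking. Carry sweet orange through every stage to verify the timings and these starting cutoffs: Ct up to 34 is positive, 34–36 is suspect, and above 36 is negative.

First, verify infection in each rootstock, accepting modest positive signals. Second, assay midribs and young flush apart from stems at intervals, preferably for two years. A plant with only a positive stem result remains unresolved.

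Third, graft two apical budwood pieces, each 3–5 cm long, onto healthy sweet orange, and assay a portion of each. Budwood takes more reliably than bark patches. Tip-prune recipients after three months and sample their leaves at 12 and 24 months.

Fourth, where resources allow, assay leaves of ten-month-old rooted cuttings, shoots of top-grafted sweet orange, or clean psyllids confined on flush for 72 hours. Propagation should begin early, because rootstock decline can kill a scion regardless of its resistance.

Last, prune the scion to 5 cm above the union. Regrowth draws bacteria upward, and its leaves are assayed after 30 days.

Reject accessions showing repeatable leaf infection or control-like transmission. Retain those with negative leaves, regrowth, and recipients, provided the controls become positive. Record failed propagations as missing. Retained accessions with positive stems are rated "apparently resistant, with bacterial DNA in stems" and monitored, since slight or transient infection remains possible. Field resistance requires separate testing.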